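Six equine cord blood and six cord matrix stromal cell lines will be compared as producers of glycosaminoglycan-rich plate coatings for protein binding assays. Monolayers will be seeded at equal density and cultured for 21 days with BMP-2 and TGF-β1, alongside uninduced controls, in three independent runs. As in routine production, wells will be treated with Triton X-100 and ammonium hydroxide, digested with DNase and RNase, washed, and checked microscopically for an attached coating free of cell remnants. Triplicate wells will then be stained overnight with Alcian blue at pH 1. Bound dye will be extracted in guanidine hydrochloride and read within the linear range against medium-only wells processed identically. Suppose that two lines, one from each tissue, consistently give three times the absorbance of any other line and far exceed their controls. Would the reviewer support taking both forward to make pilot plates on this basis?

The material being stained is the material the plates will carry. Detergent and ammonium hydroxide can strip glycosaminoglycans, and some lines may lose more than others, so this ranking need not match how much each line synthesises. That would matter in a study of chondrogenic potential. Here the treatment is the routine production process, and a line whose matrix washes away really is a poorer producer. Likewise, a line that wins by proliferating more from the same seeding density still delivers more coating per well.

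Could something other than glycosaminoglycan bind enough dye to give a threefold lead? At pH 1, carboxyl groups are largely uncharged and Alcian blue strongly favours sulphated material. Residual nucleic acids and cell debris are the obvious competitors, particularly in dense cultures, but nuclease digestion, washing and microscopic inspection make them unlikely to contribute so much. Identically processed medium-only wells account for dye held by plastic or adsorbed medium. The large excess over uninduced controls also fits induced matrix deposition, and reading within the linear range makes the ratio meaningful.

Picking the best two of twelve tends to exaggerate their advantage somewhat, but chance is a poor explanation for a gap this large across three independent runs. Having one winner from each tissue establishes nothing about which source is generally better, and the selection does not depend on such a claim.

Extracted dye does leave some properties unmeasured. It gives a total for the well, without showing how evenly the matrix is spread or whether its sulphation pattern suits a particular protein. Those properties could separate the two lines in use, but pilot plates are the natural place to find that out, and keeping both preserves a choice at modest cost.

The reviewer would support taking both lines forward without additional screening. The evidence is strong that they leave the most sulphated glycosaminoglycan after processing under these conditions, while their performance in protein binding assays remains for the pilot to establish.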